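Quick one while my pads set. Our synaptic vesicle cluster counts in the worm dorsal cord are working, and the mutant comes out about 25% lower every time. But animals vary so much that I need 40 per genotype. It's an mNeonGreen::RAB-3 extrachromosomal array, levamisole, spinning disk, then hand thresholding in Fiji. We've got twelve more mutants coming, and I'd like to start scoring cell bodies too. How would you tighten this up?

Your biggest source of variation is probably the array, since copy number and mosaicism differ between animals.

1. Switch to a single-copy or endogenous RAB-3 marker, ideally restricted to a few neurons so clusters stay resolvable. Check the CGC first, and reconfirm your phenotype before crossing in twelve mutants.
2. Pick L4s, image 24 hours later, and always use the same cord segment, dorsal side up, within 15 minutes of mounting.
3. Fix the acquisition settings and include wild type every session.
4. Replace hand thresholding with one blinded Fiji macro reporting density and intensity, then recalculate your sample size.

For cell bodies, start with total intensity. mNeonGreen alone can form puncta in worm neuronal cell bodies, even faintly at single copy, so I'd choose monomeric EYFP or GFP (A206K) for the new marker. Check a matched tag-only control before counting somatic puncta.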